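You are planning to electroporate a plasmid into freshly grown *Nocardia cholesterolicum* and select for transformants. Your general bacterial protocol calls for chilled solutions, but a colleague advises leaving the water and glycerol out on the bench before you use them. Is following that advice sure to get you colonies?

Yes, for fresh cells of NRRL 5767 this preparation works, and it gives many more transformants than ice-cold preparations, which give very few. It cannot guarantee colonies with every plasmid. Nor has a direct comparison separated temperature from other differences in preparation, so follow the whole recipe.

Grow 100 mL in brain heart infusion containing 1% glycine and 0.25% Tween 80 to an OD600 near 1.2. Spin for 10 minutes at 2,400 × g and 15 °C. Give three deionized water washes and one 10% glycerol wash, all at room temperature. Take up the pellet in 0.75 mL of 10% glycerol, chill it on ice and electroporate at once.

Several micrograms of plasmid should yield tens of colonies. Include a no-DNA control and confirm several colonies by PCR, since the look of the suspension does not establish success. If yields stay poor, check the DNA, growth stage, pulse and selection. The gain is not established for frozen cells or other strains, so use a fresh batch and, for this species, start with your colleague's advice.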